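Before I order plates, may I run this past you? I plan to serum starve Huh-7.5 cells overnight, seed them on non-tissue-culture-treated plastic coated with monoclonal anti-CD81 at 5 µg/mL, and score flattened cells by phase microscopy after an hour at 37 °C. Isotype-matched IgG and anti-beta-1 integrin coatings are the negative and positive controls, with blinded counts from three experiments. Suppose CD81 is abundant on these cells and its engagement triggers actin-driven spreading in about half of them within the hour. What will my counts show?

The final percentage depends on cells reaching the surface with CD81 intact, engaging the antibody and remaining there to be counted. Detachment could damage surface proteins, but CD81 has a compact, disulphide-stabilised extracellular loop and is abundant here, so routine brief harvesting should leave ample receptor. Untreated polystyrene adsorbs IgG well, and cells settle early in the hour.

Once settled, cells could spread on other adsorbed proteins or their own secreted matrix. To obscure the result, this would have to flatten a large fraction of them, which is unlikely within one hour on untreated plastic without serum. The isotype wells measure that background directly.

At counting, washing away round, loosely attached cells would inflate the flattened percentage. No wash is planned, however, and immobilised anti-CD81 should tether even cells that remain round, so both kinds stay in the denominator.

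The counts should show roughly half the cells flattened on anti-CD81, few on isotype IgG, and substantial spreading on anti-beta-1 integrin. The plates can be ordered as planned.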